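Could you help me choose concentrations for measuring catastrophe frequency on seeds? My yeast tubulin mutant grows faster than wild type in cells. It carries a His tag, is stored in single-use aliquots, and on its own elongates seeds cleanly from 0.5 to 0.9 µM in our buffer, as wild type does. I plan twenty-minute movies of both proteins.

With any variant that seems keen to assemble, I ask whether the reference concentrations still apply. Subunits that associate too readily can polymerize in solution and spoil a seeded assay. For tubulin, that can mean searching well below the wild-type range, and blending with wild type if the search fails.

Those measures are for a mutant whose usable range has moved or can't be found. Yours already elongates cleanly across the standard range in your own buffer, and its speed in cells doesn't override that.

Run each protein pure at 0.5, 0.7 and 0.9 µM. Divide the number of catastrophes by the total time spent growing, compare at matched concentrations, and give your spare chambers to independent repeats.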